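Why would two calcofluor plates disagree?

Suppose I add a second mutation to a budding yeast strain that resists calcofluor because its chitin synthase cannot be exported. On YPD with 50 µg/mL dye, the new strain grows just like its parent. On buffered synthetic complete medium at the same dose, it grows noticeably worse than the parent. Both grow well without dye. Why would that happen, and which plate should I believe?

Keep the mutant as a candidate weak suppressor and measure its chitin. In such strains, partial chitin restoration can be invisible on YPD yet cause partial inhibition on synthetic medium. The reason is not established. Cells may make more chitin there, or pH or dye availability may make the challenge stronger. Neither plate measures chitin, and YPD at 100 µg/mL will not settle things, since limited evidence suggests it can inhibit mutants with no increase. Compare the mutant's chitin with the parent's, normalized to wild type, and accept suppression if it is higher.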